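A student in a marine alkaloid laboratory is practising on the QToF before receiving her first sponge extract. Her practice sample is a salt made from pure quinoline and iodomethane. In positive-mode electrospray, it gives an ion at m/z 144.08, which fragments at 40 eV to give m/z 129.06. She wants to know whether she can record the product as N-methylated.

**1. The sample was made from quinoline, a simple aromatic base. Why does that matter?**

It contains no pyrroloiminoquinone core. That core, found in sponge alkaloids such as makaluvamines, can shed •CH₃ and CH₄ near 40 eV without carrying any methyl group, apparently by rearranging. Those alkaloids must be assigned from formulas, shifted core fragments and reference spectra. Her preparation cannot produce that core, so the concern does not apply.

**2. How should she interpret the fragment?**

She should read it in the usual way, as cleavage of a methyl group. The gap of 15.02 agrees with •CH₃, calculated at 15.0235 Da, and leaves the quinoline radical cation. The precursor also fits N-methylquinolinium, calculated at m/z 144.0808.

**3. What should she write in her notebook?**

She should record the expected N-methyl product. Iodomethane alkylates quinoline at nitrogen, so the preparation establishes the position and the spectrum agrees with it. She can proceed to her routine purity check without running extra standards to explain the methyl loss.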